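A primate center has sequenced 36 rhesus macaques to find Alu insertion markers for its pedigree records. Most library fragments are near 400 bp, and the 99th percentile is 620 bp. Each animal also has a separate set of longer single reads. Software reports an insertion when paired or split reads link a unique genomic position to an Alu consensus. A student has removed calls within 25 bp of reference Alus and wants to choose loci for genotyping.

**1. Which source of false calls has the student left untouched?**

Alu descends from 7SL RNA, so reads from macaque 7SL genes and pseudogenes can match the consensus. RepeatMasker classes these as srpRNA, outside SINE/Alu. Select the annotations named 7SLRNA and discard every candidate within 200 bp, whatever its support.

**2. What should replace the 25 bp margin?**

That depends on the evidence. An unusually long fragment reaching into a reference Alu looks discordant and can suggest an insertion hundreds of bases away. For calls supported only by pairs, mask one fragment length on both sides of each Alu, starting cautiously at 620 bp, and require two supporting fragments per side. Long, uniquely anchored split reads do not depend on fragment length, so exempt their calls from this mask. Leave unrelated repeats unmasked.

**3. How can the student tell whether these widths suit macaques?**

Neither width is a proven optimum. Plot call density against distance to the nearest Alu and 7SL annotation for each evidence type. Pad until the excess vanishes, count the known insertions lost, and check random survivors by PCR.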